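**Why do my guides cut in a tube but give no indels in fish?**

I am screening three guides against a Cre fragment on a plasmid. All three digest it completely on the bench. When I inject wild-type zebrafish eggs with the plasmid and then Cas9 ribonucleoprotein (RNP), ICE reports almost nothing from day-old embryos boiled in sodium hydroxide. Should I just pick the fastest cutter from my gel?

**Best answer**

No, bench digestion says little about activity in embryos. Your guides may be working, though. Boiling whole embryos releases cytoplasmic plasmid, which is probably unedited and can drown out the nuclear copies that were cut and repaired. Separate out the nuclei first.

Use 10 pg of plasmid in the cell and about 3 fmol of RNP in the yolk, double what a chromosomal target needs. After 24 hours, dechorionate and wash 20 embryos. Grind them in 20 µL of chilled buffer containing 125 mM NaCl, 5 mM MgCl₂, 100 mM glycine and 20 mM HEPES at pH 7.6. Spin at 10,000 × g, resuspend the pellet in 200 µL, underlay 200 µL of 1 M sucrose in PBS, and spin at 5,000 × g. Repeat the cushion. All spins last 8 minutes at 4°C.

Treat the final pellet with proteinase K, heat-kill the enzyme and amplify with backbone primers. Switch to TIDE, as ICE can miss weak signals.

This has not been widely tested, so include a cloned fish target with a proven guide. Its plasmid editing should fall somewhat below its genomic editing.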